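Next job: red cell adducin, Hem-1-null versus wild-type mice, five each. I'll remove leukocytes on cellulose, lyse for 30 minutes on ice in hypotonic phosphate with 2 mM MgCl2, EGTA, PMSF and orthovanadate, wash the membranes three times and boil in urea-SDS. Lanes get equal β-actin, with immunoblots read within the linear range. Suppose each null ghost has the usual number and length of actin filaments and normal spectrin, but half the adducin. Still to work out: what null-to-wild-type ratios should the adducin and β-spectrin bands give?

Expect a null-to-wild-type ratio of about 0.5 for adducin and about 1.0 for β-spectrin.

Loading equal β-actin compares proteins per unit of membrane actin, so it would mislead if the mutation changed the actin in each ghost. That is worth a thought because Hem-1 belongs to the WAVE complex, which regulates actin assembly. To hide a halving of adducin, though, actin per ghost would also have to halve, which would make spectrin appear doubled. Here the filaments are normal in both number and length, so actin per ghost is unchanged. Equal actin therefore means equal numbers of ghosts, and the band ratios report the amounts per cell.

The preparation supports that comparison. Cellulose removes leukocytes, which would otherwise contribute actin and proteases. Magnesium helps keep the skeleton and its associated proteins on the membrane during lysis, while the three washes remove soluble actin along with haemoglobin. Cold, EGTA and PMSF limit proteolysis, and both genotypes receive the same handling. Within the linear range of the blot, half as much adducin gives half the signal.

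For the analysis, divide each band by the β-actin in its own lane, express the values relative to the wild-type mean, and treat each mouse as one replicate. Individual values will scatter, but five mice per group should resolve a twofold difference with ordinary blot precision, showing adducin halved and β-spectrin unchanged.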